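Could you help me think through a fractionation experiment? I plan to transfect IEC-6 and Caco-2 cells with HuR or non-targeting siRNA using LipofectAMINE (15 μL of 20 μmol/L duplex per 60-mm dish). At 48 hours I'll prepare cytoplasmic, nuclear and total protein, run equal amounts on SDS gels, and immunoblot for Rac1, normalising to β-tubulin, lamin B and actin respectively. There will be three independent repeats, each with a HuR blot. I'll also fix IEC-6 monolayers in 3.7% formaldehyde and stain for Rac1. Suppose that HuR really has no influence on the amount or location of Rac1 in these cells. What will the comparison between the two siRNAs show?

You should see HuR fall with its siRNA while Rac1 looks the same in both groups. The normalised total, cytoplasmic and nuclear bands should give ratios near one in each cell line, and the IEC-6 staining patterns should match.

For a false difference to appear, something would have to affect the two groups unequally. Lipid exposure, leakage between fractions and fixation are shared, so they are poor candidates. Your 300 pmol of duplex is roughly 100 nM in 3 mL, enough for some off-target silencing, but that would have to hit Rac1 or its regulation appreciably, and nothing here suggests it does.

The more specific concern is actin, because HuR can bind and stabilise β-actin mRNA. If actin protein fell, total Rac1 would appear to rise after normalisation. However, actin is abundant, long-lived and under feedback control, and the knockdown takes part of your 48 hours to develop, so any fall should be small beside ordinary blot variation. You are also loading equal protein, so a substantial drop would be visible as a weaker actin band beside unchanged Rac1, and your fractions use different references.

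The straightforward expectation holds. Across the three repeats, expect scatter of very roughly 10–20% with no consistent direction, and no shift of Rac1 between cytoplasm and nucleus. With the HuR blots confirming knockdown, that would be an interpretable negative result.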